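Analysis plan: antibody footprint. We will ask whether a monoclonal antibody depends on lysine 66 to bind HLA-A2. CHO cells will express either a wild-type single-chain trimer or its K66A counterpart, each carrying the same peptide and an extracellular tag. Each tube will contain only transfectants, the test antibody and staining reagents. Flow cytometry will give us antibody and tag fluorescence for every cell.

We will use K66A as designed. The choice would need more thought if the mutant had to be invisible to T cells, because some HLA-A2-restricted receptors still respond to it. For that job, V152E would be the first candidate to test. Here the readout is antibody binding, and no T-cell receptor is present to affect it. Residue 66 is also the very position in question. We will gate both transfectants on equal tag fluorescence, subtract untransfected background, and report antibody binding to K66A as a fraction of binding to wild type.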